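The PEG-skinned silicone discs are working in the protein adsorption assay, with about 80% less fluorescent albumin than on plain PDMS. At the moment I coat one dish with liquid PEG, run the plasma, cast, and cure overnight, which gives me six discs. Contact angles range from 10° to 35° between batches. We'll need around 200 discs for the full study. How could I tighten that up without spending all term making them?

I'd cast larger sheets and punch the discs out, running several dishes per session. Six of your current dishes a day gives 216 discs in six days, and larger trays could cut that to two or three. Make about 250 to cover rejects and checks, treating dishes consecutively if the plasma's uniform zone is small, then curing them together.

The spread probably comes from PEG depth and plasma dose. Aim for 20 to 30 μm, since above roughly 50 μm the skin tends not to close or survive casting. Flood each plasma-activated dish from one dry bottle, drain it tilted face down under vacuum for about an hour, and check by weight that 2.2 to 3.4 mg/cm² remains, adjusting the time for larger trays. Level the dish, and fix the pumpdown, pressure, gas flow, power, time and position. Run the empty chamber for five to ten minutes first, and keep the delay before casting and the cure temperature constant.

Washing matters too, because leftover PEG gives misleadingly low angles. Use three water changes and an overnight soak, then measure after a fixed drying time, since silicone surfaces can drift with age.

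Before committing, make one full-size pilot and compare centre and edge discs for contact angle and albumin adsorption. If the edges are worse, trim them or stay with small dishes. Also compare your 10° and 35° batches, because if they block albumin equally, the spread may not matter.

During production, test three discs per sheet against a preset limit, and randomise sheets across your experimental groups. Notch each disc asymmetrically so you can identify the treated face.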